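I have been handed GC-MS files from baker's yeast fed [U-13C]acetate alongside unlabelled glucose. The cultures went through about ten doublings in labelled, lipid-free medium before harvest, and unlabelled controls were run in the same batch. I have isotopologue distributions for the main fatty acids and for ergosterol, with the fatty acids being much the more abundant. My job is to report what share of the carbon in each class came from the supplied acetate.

I know that enrichment can mislead when a little new synthesis mixes into a large store of old or scavenged lipid. That happens in serum-grown cells labelled overnight, where fatty acids can sit at natural background despite receiving about as much acetate as sterols. In that case I would want a 14C measurement.

These cells, though, doubled about ten times in labelled medium with no lipid to import. The inoculum accounts for roughly a thousandth of the harvest, so essentially all of both pools was made with the tracer present. There is no unlabelled store to hide anything. A larger pool here simply means that more was made, and its enrichment directly reflects the carbon sources used.

I will go ahead with the ordinary analysis. I will correct each distribution for natural abundance and derivatisation carbon, calculate mean enrichment per carbon, and divide by the enrichment of the supplied acetate. I will report those shares with their replicate scatter. A low value will mean that acetate contributed little, and no further experiment is needed.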